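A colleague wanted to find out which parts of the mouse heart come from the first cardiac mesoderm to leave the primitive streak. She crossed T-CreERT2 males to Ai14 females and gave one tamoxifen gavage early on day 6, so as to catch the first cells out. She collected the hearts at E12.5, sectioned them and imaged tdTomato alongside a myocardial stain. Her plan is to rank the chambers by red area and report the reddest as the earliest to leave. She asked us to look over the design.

That ranking could reverse the true order. Tamoxifen keeps working for at least a day, while the cardiac cohorts leave only hours apart, so her dose reaches them all. T, and therefore CreERT2, is weaker when ventricular progenitors leave than when atrial and outflow progenitors follow. She should expect the later tissues to be labelled roughly three times more completely. The link to Cre level is correlative, but she can check for the rise by staining both stages together for the oestrogen receptor domain.

She should read the order from loss of label. Using two-hour matings as E0, she should dose further litters progressively later, including at E7 plus 7 hours and E7 plus 11 hours. At E12.5 she should divide labelled by total myocardial area for each chamber and compare chambers within each heart. The chamber that loses label first had the earliest progenitors to leave.

Moving the dose back to E5 would give sparse label with no assurance of selectivity. To mark ventricular cells while sparing atria, she needs a driver that atrial progenitors lack, such as Foxa2.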